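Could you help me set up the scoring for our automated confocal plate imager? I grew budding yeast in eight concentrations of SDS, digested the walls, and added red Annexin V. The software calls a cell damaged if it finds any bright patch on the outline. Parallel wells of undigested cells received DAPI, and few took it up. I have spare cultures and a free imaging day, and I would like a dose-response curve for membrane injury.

Your rule also counts healthy mothers, because bud scars expose phosphatidylserine. Repeat the Annexin plate with Calcofluor white, collecting full stacks. Have the software reject patches on chitin rings, which are scars, but retain those on chitin spots, which mark wounds. Plot the percentage of cells with a patch outside scars. Evidence for the scar signal is limited, so verify it in untreated wells.

DAPI probably misses most wounds because calcium-dependent repair closes them quickly. Run each dose, including zero, for 15 minutes with and without 20 mM EGTA. Uptake requiring both SDS and EGTA supports wounding followed by resealing.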